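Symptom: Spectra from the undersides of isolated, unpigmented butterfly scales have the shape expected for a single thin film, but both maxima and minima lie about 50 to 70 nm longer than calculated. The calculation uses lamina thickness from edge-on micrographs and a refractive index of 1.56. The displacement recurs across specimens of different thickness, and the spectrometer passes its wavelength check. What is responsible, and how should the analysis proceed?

The likeliest explanation is a systematic offset between the two methods. Scale laminae can reflect as though they were roughly 20 to 25 nm thicker than they measure in section, even with careful imaging, so the analysis needs an empirical calibration. The main visible peak of a lamina around 200 nm thick lies at 4nd/3, where n is the index and d the thickness, so your shift corresponds to a similar 25 to 35 nm. The cause is unknown, though sublayers, curvature or birefringence may contribute. The offset may not hold for every species or setup, so confirm it on yours and check three ordinary errors.

- The fracture face may be foreshortened, although it would take 25 to 30 degrees to explain this gap. Tilt until the visible surface switches from upper to lower, and measure there.
- The lamina may shrink through drying, processing or beam exposure. Compare spectra from one spot in room air and dry nitrogen, then compare first and later images of a fresh edge. Use unembedded scales and a low dose.
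- The magnification or edge placement may be biased. Image a film of known thickness at the same settings, and define boundaries consistently from intensity profiles.

The index is a poor candidate, since unpigmented scale cuticle stays within about 1.53 to 1.57 across the visible range. Oblique illumination shifts features to shorter wavelengths, and a conductive coating makes sections look thicker, so both act in the wrong direction.

Start with the existing data by fitting each spectrum for thickness, keeping the index fixed at published values and including the objective's aperture. Plot fitted against imaged thickness. A constant ratio suggests tilt, shrinkage or calibration, whereas a constant difference fits this offset or edge placement, although a narrow thickness range may not separate them. Then measure five to ten scales of varied thickness by both methods at the same spot, taking the spectra first. Fit either a wavelength or a thickness offset, and test it on specimens left out of the fit.

If the offsets are erratic, an atomic force microscope step height on bare lamina lying flat on silicon provides an independent check in air. Meanwhile, use the optical thicknesses for colour analysis and report the section values separately.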